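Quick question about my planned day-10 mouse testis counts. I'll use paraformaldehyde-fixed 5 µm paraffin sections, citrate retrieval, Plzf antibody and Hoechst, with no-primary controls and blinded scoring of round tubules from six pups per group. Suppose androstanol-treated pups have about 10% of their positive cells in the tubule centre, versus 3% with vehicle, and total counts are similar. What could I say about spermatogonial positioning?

By day 10, nearly all spermatogonia should have reached the basement membrane. Could the central cells be mislabelled Sertoli cells? Within tubules, Plzf marks undifferentiated spermatogonia, and Sertoli cells greatly outnumber them, so cross-reaction would produce obvious rings of stained nuclei in both groups. Extra labelling confined to treated pups should raise the totals, which are similar. That leaves position as the sensible explanation.

Provided the difference holds with each pup as one replicate, you can say that androstanol roughly triples the fraction of centrally located Plzf-positive spermatogonia without evidently changing their number, consistent with delayed or impaired settlement at the basement membrane.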